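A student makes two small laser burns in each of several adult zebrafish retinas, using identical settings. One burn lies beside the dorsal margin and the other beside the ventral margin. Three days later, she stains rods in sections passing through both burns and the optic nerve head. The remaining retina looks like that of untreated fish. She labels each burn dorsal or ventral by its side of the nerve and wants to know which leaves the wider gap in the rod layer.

Question 1: When does sorting damage by its side of the nerve give the wrong half?

Answer: It does so when damage falls between the nerve and the midpoint of the retinal arc. Because the nerve is ventrally placed, that stretch is dorsal to it yet belongs to the ventral half. The central band of rod loss caused by diffuse bright light can lie largely there.

Question 2: Could either of these burns be mislabeled?

Answer: No. Both lie beside the margins, and the central retina is intact. The dorsal burn is dorsal to both landmarks, and the ventral burn is ventral to both. Tracing the arc to locate its midpoint would give her the same labels.

Question 3: How should she finish the comparison?

Answer: She should keep her labels and measure each gap along the rod layer, applying one border criterion judged against matching positions in untreated retina. She can then subtract ventral width from dorsal width for each animal and analyze those paired differences, with the fish as the replicate.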